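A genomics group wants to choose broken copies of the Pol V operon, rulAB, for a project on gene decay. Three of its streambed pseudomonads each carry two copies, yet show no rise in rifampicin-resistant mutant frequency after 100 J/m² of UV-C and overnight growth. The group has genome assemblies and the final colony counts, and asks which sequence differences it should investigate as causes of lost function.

Picking variants now could label working genes as broken. Suppose N cells are exposed, a fraction S survives, and a fraction m of survivors becomes resistant. Regrowth then starts with about N × S × m induced mutants. When killing pushes that product well below one, most cultures contain none, however dense they become. Extra operons do not guarantee high S.

Lowering the dose can restore the product. Therefore test 0, 2, 5, 10 and 20 J/m², measure S immediately, and divide median regrown mutant frequencies by the zero-dose median. This explanation remains unproven, so check whether induction appears as survival improves.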